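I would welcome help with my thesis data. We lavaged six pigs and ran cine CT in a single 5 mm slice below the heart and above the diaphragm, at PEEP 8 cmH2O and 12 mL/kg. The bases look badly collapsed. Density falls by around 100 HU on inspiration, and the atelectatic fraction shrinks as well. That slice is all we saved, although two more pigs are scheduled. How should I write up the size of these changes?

Call both of them fixed-plane changes that are probably conservative. You cannot equate them with changes in one piece of lung, because the tissue seen in expiration has shifted caudally by inspiration.

With collapsed bases, you might expect its replacement to be better aerated. Over the few millimetres involved, however, pig lung at this level generally gains about 3 HU/mm towards the hila. The replacement is denser, which obscures something like 5–15 HU of the fall. Experience elsewhere is mixed, so leave your existing numbers unadjusted and test the direction in your next two pigs.

1. Collect three neighbouring slices at once with the ventilator running, and consistently omit large airways and vessels.
2. Regress their inspiratory means on distance towards the head to find g.
3. Deformably register an expiratory volume scan to an inspiratory one and inspect the match. Measure mean caudal movement d, also by thirds, since the middle third usually moves most after lavage.
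4. Compute (inspiratory density − expiratory density) − g × d.
5. As this estimate is not yet validated, see whether tracking tissue in the volumes shifts the fixed-plane answer similarly.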